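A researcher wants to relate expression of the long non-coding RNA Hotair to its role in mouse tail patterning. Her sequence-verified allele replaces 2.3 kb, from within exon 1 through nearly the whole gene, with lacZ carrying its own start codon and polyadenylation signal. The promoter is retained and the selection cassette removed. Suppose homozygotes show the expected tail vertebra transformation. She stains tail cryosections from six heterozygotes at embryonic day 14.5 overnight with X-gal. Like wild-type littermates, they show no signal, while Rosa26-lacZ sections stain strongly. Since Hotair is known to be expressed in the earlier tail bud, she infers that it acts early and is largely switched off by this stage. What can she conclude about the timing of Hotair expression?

Blue would mean that active β-galactosidase had been made from this particular allele, which is several steps removed from Hotair RNA being made from a normal one. So let's see where else a blank could come from.

The Rosa26 sections show that the staining chemistry works, although a strong reporter says little about sensitivity to a weakly expressed gene. Six embryos and overnight incubation make bad luck or short development unlikely. The sequence is verified, lacZ has its own start codon and polyadenylation signal, and there's no selection cassette left to interfere.

But has this allele ever been shown to make enzyme? The early tail bud expression belongs to native Hotair, and we have no corresponding result for the reporter. She kept the promoter but removed nearly the whole gene body, along with any regulatory elements inside it. The transcript also begins with a piece of non-coding RNA, where upstream start codons or structure could hinder translation. Either could leave the reporter blank at every age, while the intact copy in those same heterozygous cells goes on making Hotair.

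Doesn't the vertebral transformation help? It shows that the replacement disrupts something, but that would happen whether or not lacZ was expressed. And although vertebral identity is set early, a gene can remain on after it has done that job.

So a gene that has switched off and a reporter that never worked both predict exactly what she saw. Staining earlier tail buds would test whether the reporter can work, but even a positive result wouldn't exclude the loss of an element needed later.

She can conclude only that reporter activity is undetectable in these sections at day 14.5. To establish timing, she should detect Hotair RNA directly by in situ hybridisation in wild-type day 14.5 tails, with earlier tail buds processed alongside as the positive control.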